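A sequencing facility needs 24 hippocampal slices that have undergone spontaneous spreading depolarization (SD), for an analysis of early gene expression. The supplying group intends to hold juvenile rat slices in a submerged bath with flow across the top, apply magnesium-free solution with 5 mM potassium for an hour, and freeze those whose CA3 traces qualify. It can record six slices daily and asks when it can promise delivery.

Choose a species and chamber that produce SD before calculating any date. Each slice qualifies with probability p, so N recordings yield Np samples on average. Collecting k samples at r recordings daily therefore takes about k/(rp) days, which here is 4/p.

For submerged rat slices, p is near zero, even with young animals and two-sided flow, so no date can be promised. About three quarters will show seizure-like events, and freezing those would profile the wrong event.

For mouse slices in the existing bath, p is roughly 0.2, giving 20 days. For mouse slices with flow above and below, it is roughly 0.8, giving five days. The group should thus change both animal and perfusion. If the analysis requires rat tissue, it should use a true interface chamber and measure p there.

Qualify each sample by a DC shift of around −3 mV together with an optical wave moving at 3–4 mm/min, adjusting cutoffs locally. Since these probabilities have a narrow evidence base, update p from the first recordings and add spare days before booking.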